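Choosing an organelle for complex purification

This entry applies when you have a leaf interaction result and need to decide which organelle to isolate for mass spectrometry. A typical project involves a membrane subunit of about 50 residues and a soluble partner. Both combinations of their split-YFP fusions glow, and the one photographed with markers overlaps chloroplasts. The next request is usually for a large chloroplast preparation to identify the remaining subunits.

Going straight to chloroplasts could discard the fraction that holds much of the native complex. A YFP fragment can block delivery to one organelle while leaving bright signal in another.

1. Image both fragment assignments with every candidate organelle marker, including negative and single-fluorophore controls. This matters most, because the unmapped combination may glow somewhere else.
2. Repeat with the subunit tagged at its opposite terminus, because even the smaller fragment can obstruct nearby targeting information.
3. Begin at a total OD600 of about 0.3, divided equally among strains, image on day three, and then titrate. A location seen only at high density is a doubtful purification target.
4. Quantify overlap separately for each configuration in three experiments, since pooling conceals disagreement.
5. Image each protein alone with a complete fluorescent tag. A partner-dependent location may reflect recruitment or trapping by reassembled YFP.
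6. Keep every reproducible compartment on the purification list until you have checked the untagged subunit, for example by immunolocalization. How often tags hide a compartment is unknown, so one negative configuration cannot justify discarding a fraction.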